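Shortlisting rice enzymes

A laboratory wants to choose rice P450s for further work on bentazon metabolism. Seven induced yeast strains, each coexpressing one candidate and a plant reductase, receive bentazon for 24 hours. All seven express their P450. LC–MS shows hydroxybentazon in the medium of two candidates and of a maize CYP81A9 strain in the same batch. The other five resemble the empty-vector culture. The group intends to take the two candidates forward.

The maize control formed product from the very herbicide being screened, in the same format as the candidates. Bentazon therefore reaches a P450 inside these cells, and its product reaches the medium in detectable amounts.

Blanks become doubtful when such evidence is missing. Intact yeast can conceal nicosulfuron oxidation that microsomes reveal, while microsomes can miss pinoxaden or clodinafop oxidation seen after a day of feeding. A bentazon control would validate none of those negatives. Here the question concerns bentazon alone, for which cultures are a suitable assay.

The group should read the screen in the ordinary way. It should compare each trace with the empty-vector trace, confirm the product by accurate mass and fragmentation, and advance the two producers. The remaining five are recorded as showing no detectable bentazon hydroxylation under these conditions. There is no need to prepare microsomes from them to justify the shortlist. Peak sizes should not be reported as specific activities, because a culture assay shows only that turnover occurred.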